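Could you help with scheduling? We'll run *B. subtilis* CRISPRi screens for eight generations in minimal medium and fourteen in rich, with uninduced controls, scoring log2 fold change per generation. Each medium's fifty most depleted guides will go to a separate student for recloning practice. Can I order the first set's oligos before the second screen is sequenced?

Unequal durations with a fixed scaling rule do catch my eye, because a faulty fixed assumption leaks into other estimates. In molecular energy models, for instance, wrongly set atomic energies distort the fitted interactions. In screens, nonlinear depletion can masquerade as a difference between media, which is why people align strain doublings by cyclic LOESS before testing interactions.

That needs a comparison between screens, though, and each of your lists comes from just one. Depletion may well be nonlinear, but dividing every guide by the same positive number cannot change their order. You'd pick the same fifty whatever the divisor. Rank the first screen as planned, and place the order.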